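Two hundred nanograms per millilitre is the customary dose of the growth factor BMP4 for coaxing stem cell aggregates toward germ cells. Yet some rhinoceros cells do best with none, possibly because an earlier culture step supplied enough. Leaving something out doesn't guarantee that cells have gone without it.

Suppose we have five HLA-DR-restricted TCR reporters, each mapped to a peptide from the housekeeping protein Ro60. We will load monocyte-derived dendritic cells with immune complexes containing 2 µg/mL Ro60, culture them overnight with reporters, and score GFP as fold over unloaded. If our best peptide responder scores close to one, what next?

Before raising the dose, notice that our zero may also have been exposed, and a need already met makes further helpings look ineffective. The cells' own Ro60 stands where that earlier BMP4 stood. We might call an epitope cryptic when it is on display all the time.

A real autoreactive TCR can fail this ratio because it fires on unloaded dendritic cells, probably seeing their own Ro60. No earlier addition is responsible here, so we have to interrupt presentation itself. Apply HLA-blocking antibody or isotype, at 10 µg/mL, to both unloaded and loaded cells. If the baseline is high and blockable, keep the TCR. Then give 50,000 reporters either 50,000 monocytes or 300,000 blood mononuclear cells from that donor, where the response to added protein may remain visible.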